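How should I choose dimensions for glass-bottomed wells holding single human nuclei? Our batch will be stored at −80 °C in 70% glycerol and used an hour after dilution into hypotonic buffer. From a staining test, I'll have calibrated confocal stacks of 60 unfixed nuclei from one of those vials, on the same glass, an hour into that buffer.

Axial distortion is the usual worry with confocal heights, but your stacks will be calibrated. That leaves the use of one sample's dimensions for another, which misleads when handling has lastingly changed only one of them. Nuclei frozen in this medium can, for unexplained reasons, stay a quarter narrower and a third shorter than fresh ones, so fresh measurements would give oversized wells.

That error requires different histories. Your imaged nuclei share their storage, buffer, surface and timing with those you'll load, so size the wells straight from the stacks. Average the long and short axes for width, read height separately, and add your normal clearance to the range you want to capture. Apply no correction factor.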